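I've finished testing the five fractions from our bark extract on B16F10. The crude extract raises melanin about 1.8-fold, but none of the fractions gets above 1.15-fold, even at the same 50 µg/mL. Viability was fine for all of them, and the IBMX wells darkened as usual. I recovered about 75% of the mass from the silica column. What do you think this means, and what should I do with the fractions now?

My best bet is that the activity needs compounds that ended up in different fractions, or that the active compound stuck to or decomposed on the silica. Bark is rich in polar phenolics that bind tightly, so your missing 25% could matter. Simple dilution is unlikely, since a single active that eluted intact should be enriched in at least one fraction.

Keep the fractions, and recombine small portions in proportion to their yields. Test this pool at 37.5 µg/mL, equivalent to 50 µg/mL crude, alongside the crude and each fraction at 5, 15 and 50 µg/mL, in case enrichment pushed the active past its best dose. Include extract in medium without cells, and wash the cell pellets well, because brown bark compounds can read as melanin.

If the pool works, leave out one fraction at a time to find which are needed. If it doesn't, strip the column with methanol, if you still have it, and test that wash alone and added to the pool. Comparing crude and pool by TLC or HPLC may show what disappeared.

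Should the activity still be missing, start again from crude with ethyl acetate, butanol and water partitions, then use C18 or Sephadex LH-20. Meanwhile, store the fractions dry and dark at −20 °C.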